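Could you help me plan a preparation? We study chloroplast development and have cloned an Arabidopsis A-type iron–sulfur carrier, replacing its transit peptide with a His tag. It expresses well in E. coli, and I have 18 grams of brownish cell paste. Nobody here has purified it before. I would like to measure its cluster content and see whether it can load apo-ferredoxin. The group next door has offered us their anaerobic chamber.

Accept the offer, but take only half your paste inside. Purify the remainder in air, keeping buffers and temperature the same. Excluding oxygen sometimes costs you the preparation: tagged mouse ISCA1 can come out of solution anaerobically while remaining soluble and loaded on the bench. Its paralog ISCA2 does well anaerobically, so relatives are poor guides. Laboratories also report mixed outcomes, which is why you need your own comparison.

Begin by overlaying the UV-visible spectra, normalized to protein concentration. Iron content alone can mislead, because an oxygen-exposed protein may hold a converted or relocated cluster. Resonance Raman or Mössbauer spectroscopy can resolve an ambiguous overlay.

- If the shapes disagree, suspect oxygen and use the chamber.
- If they agree, take the route recovering more cluster. Assuming one [2Fe–2S] per dimer, multiply moles of soluble monomer by the lesser of iron and sulfide per monomer, then halve it.
- If only the bench sample survives, establish what the bacteria made using whole-cell Mössbauer spectra of ⁵⁷Fe-labeled cultures, with and without induction.

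Whichever route you adopt, load the ferredoxin inside the chamber.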